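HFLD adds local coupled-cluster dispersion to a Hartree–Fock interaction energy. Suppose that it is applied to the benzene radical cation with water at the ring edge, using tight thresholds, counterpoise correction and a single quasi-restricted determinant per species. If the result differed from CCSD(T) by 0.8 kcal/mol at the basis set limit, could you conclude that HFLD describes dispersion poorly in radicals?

Model answer. An error in a sum is being assigned to one term, although the other contains an optional approximation. Where a restriction is shared merely for consistency, its cost is easily blamed on the component that required it.

Here dispersion requires the restricted determinant, yet is nearly insensitive to the reference. The Hartree–Fock term is the sensitive one, and quasi-restricted energies typically leave errors of this size in such complexes, possibly by omitting spin polarization. The conclusion doesn't follow, and the sign of the error wouldn't help.

The Hartree–Fock term should come by default from unrestricted (UHF) energies, however badly UHF performs in MP2. Recalculate the counterpoise-corrected interaction energy from them, add the same dispersion, and compare again. The gap should shrink to a few tenths. Inspect ⟨S²⟩ for both complex and cation, and give restricted totals further consideration only if contamination is strong, with an excess near 0.2 as a warning.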